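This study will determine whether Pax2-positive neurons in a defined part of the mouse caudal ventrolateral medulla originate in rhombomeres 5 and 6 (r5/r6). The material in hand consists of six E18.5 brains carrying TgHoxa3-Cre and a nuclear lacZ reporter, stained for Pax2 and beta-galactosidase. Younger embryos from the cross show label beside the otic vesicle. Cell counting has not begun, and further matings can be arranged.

The primary test will use MafB-Cre, which covers r5 and all of r6. TgHoxa3-Cre omits caudal r6, so the existing brains could give a wholly negative result for an r6 population. Label near the otic vesicle does not establish complete coverage.

We will breed MafB-Cre and Egr2-Cre separately to the same reporter. Evidence on the exact recombination edges is limited, so we will map all three drivers at E11.5, measuring caudally from the Egr2-Cre r5 stripe.

The outcome for each E18.5 animal will be double-positive cells divided by all Pax2-positive cells in the region. Labeling with every driver will indicate r5. Labeling with both MafB-Cre and TgHoxa3-Cre, without Egr2-Cre, will indicate rostral r6. Labeling confined to MafB-Cre will suggest caudal r6, subject to staining for late Cre expression. Partial labeling will be reported as possible mixed origin or mosaicism.

We will exclude r5/r6 only if MafB-Cre is negative and its coverage is verified. Should that line be unobtainable, a negative result will exclude r5 and rostral r6 only, with caudal r6 declared untested.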